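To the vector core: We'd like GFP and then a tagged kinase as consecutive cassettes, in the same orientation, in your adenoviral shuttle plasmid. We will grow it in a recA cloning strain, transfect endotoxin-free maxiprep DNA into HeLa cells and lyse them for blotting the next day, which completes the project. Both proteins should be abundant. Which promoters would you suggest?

Toxicity from bacterial contaminants is the common concern in transfection, but your endotoxin-free preparation covers that. The layout does resemble a troublesome one, since using related promoters would put a gene between direct repeats, where recombination can delete it.

For that to overtake an adenoviral stock, the construct has to go through rounds of viral replication. Under those conditions even human and simian CMV, about 61% identical, can lose most of the enclosed gene within three passages, probably through short shared stretches. That is why we pair CMV with EF1α for virus production.

Your shuttle, however, never becomes a virus. It goes straight from bacteria, where duplicate CMV promoters can be propagated stably, into an overnight transfection. Use human CMV for both genes. We'll assemble the plasmid and confirm its sequence as usual, and you can go ahead and transfect.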